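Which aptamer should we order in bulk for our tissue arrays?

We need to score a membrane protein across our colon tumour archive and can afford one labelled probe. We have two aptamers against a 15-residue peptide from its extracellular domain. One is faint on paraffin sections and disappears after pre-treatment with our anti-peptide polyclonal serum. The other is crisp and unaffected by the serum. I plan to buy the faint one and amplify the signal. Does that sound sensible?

Before ordering, test whether the crisp aptamer can bind the peptide while your antibodies are attached to it. A peptide that long can contain two epitopes, and your serum may cover only one, so you could be rejecting your better probe.

Load protein A beads with the serum, wash, and split them. Incubate one portion with 3 µM peptide for an hour and the other without. Wash three times, add 1 µM aptamer for an hour, and wash three times again. Elute with 0.15 M NaOH, neutralise with equimolar HCl, and quantify replicates against a qPCR standard curve. Run the faint aptamer alongside. You want peptide to boost recovery of the crisp one only. There is no established cutoff, and little evidence on how often sera leave such gaps.

Then check spare sections. Recombinant target at 50-fold molar excess, added beforehand and kept present, should suppress its staining without affecting an unrelated aptamer. Also blot an aptamer pull-down for the endogenous protein.

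If everything agrees, buy the crisp one. If it fails with working controls, your original choice is safer.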